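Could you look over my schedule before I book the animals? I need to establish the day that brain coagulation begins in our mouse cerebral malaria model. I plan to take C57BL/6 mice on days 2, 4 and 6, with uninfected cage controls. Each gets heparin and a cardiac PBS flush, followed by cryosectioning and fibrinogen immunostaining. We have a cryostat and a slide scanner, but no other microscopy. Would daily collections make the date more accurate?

Change the preparation before adding days. The first coagula in this model move and disappear, so your heparin and flush would probably remove them however often you sampled. You could miss onset by several days.

Live two-photon imaging would be my first choice. With your equipment, use this plan:

1. Add unperfused infected and uninfected groups on every collection day, and give them no heparin.
2. Decapitate under deep anaesthesia, promptly remove and halve each brain, and immerse it in cold 4% paraformaldehyde for about 24 hours before cryoprotection.
3. Count discrete aggregates confirmed with a fibrin-specific or platelet stain, since retained plasma also binds your fibrinogen antibody.
4. Set thresholds on the unperfused controls, matching the delay to fixation to account for clotting after death.
5. Compare each preparation with its own controls, using one value per mouse. An early excess confined to unperfused brains suggests washout.

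Give separate dates for first coagula and flush-resistant deposits, and go earlier if day 2 is positive. Please pilot the immersion procedure, as it is reasoned but unvalidated.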